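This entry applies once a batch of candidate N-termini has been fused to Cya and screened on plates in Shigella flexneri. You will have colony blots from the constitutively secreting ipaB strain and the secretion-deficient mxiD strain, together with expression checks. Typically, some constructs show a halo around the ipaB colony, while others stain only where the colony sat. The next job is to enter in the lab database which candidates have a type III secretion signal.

The constructs that stain only at the colony have not yet given an answer. Plates can demonstrate secretion but cannot rule it out, and they may miss roughly a third of detectable signals in a promising batch. That estimate has limited support, so track how many your own retests recover.

1. **Accept halos confined to ipaB.** Their absence in mxiD ties release to the type III apparatus.
2. **Take every other construct into liquid culture.** Include those without even a faint halo, since they too may be secreted. Prediction software misses too many signals to choose for you. Small batches can start here.
3. **Fractionate exponential cultures of both strains.** Secreted protein is dilute, so concentrate supernatants about 25-fold relative to pellets before immunoblotting both for Cya.
4. **Reprobe each construct's samples.** Finding cAMP receptor protein only in the pellet excludes lysis. Finding IpaD in the ipaB supernatant confirms working secretion.
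5. **Weigh release against expression.** A trace from a very abundant fusion does not establish a signal. Use (S/c)/(S/c + P), where S and P are unsaturated supernatant and pellet intensities, and c is the supernatant-to-pellet ratio of culture volumes loaded. Run known secreted and non-secreted fusions alongside, because no threshold has been validated.
6. **Enter the call and its supporting assay.** A clear share released only by ipaB means "signal". An expressed fusion with no release, or a mere trace at very high expression, means "no signal". Use "unresolved" for failed expression, failed controls or mxiD release, since these prevent interpretation.
7. **Review the negatives.** Inspect start codons and orthologs, because the wrong segment may have been cloned. Even the right segment may work poorly in a fusion.
8. **Qualify the positives.** Check specificity with fusions from your organism's cytosolic proteins. Claim host delivery only with independent evidence, because this assay measures recognition by Shigella.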